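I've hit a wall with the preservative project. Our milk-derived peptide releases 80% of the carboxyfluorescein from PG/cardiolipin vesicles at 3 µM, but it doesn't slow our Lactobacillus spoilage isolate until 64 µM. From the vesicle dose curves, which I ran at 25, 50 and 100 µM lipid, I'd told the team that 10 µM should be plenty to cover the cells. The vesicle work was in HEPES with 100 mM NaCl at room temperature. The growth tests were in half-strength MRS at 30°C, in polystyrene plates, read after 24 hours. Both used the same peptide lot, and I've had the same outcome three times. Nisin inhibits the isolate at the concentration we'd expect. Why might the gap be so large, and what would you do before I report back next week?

My best bet is that too little peptide reaches the membrane. MRS components, including Tween 80 and divalent cations, can sequester it or weaken binding, and polystyrene adsorbs it. Next come cell wall trapping and a less anionic membrane than your vesicles, then digestion by Lactobacillus proteases. Nisin working doesn't exclude these.

Repeat the MIC in polypropylene. Also test leakage after incubating peptide in buffer, fresh medium and spent medium, with matched pH and blanks, since acidity quenches carboxyfluorescein. Loss in fresh medium suggests interference, while further loss in spent medium suggests proteolysis.

Then count survivors after giving washed cells 3 to 64 µM for two hours in your HEPES buffer. Poor killing implicates the envelope or its proteases.

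Tell the team now that 64 µM is the working figure, pending tests in the food itself.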